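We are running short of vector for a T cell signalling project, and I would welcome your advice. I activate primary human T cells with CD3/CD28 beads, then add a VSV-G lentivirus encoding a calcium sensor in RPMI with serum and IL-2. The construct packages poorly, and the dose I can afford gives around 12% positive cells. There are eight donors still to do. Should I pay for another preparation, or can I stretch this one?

Try making the medium more viscous before you pay. RPMI is nearly as thin as water, and adding vector leaves that handicap in place. Thickening appears to require a receptor for the envelope. It barely helps VSV-G on NK cells, but activated T cells do express its receptor. The T cell evidence is early, so test one donor first.

Prepare 3% methylcellulose of about 56 kDa in basal medium. Run dilutions from 0.1% to 0.8% through a capillary viscometer at 37°C, and calculate centipoise as 0.69 times their flow time divided by that of water. Plot log viscosity against concentration and read off the value for 3 centipoise. A 200 µL well needs 200 × that percentage / 3 microlitres of stock, with cells, vector and medium making up the rest.

Include your usual wells and conditions slightly above and below the target, as excess thickness erodes the gain. Test full, half and quarter vector doses without enhancers, and wash after 24 hours. Nine days after transduction, count living sensor-positive cells and check their calcium response. Adopt the smallest dose that supplies enough.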